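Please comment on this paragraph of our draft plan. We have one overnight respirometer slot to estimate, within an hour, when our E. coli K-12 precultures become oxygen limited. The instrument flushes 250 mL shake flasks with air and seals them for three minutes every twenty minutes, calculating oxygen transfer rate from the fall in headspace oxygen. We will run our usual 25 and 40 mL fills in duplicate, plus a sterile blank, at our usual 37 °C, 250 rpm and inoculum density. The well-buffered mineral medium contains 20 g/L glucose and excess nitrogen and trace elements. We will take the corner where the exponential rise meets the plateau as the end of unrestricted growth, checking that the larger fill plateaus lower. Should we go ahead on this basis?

Your reading depends on the plateau being caused by oxygen supply, so I would first ask whether glucose could run out earlier. From general experience in the field, unbaffled flasks at these fills transfer roughly 15 to 35 mmol of oxygen per litre per hour. At a growth rate near 0.6 per hour, the culture will have consumed about 25 to 60 mmol per litre on reaching that ceiling. This corresponds to around 2 to 5 g/L of glucose, far short of your 20.

Acidification or another nutrient shortage could also bend the curve, but the buffering and excess nutrients make both unlikely so early. Your comparison of fills tests this anyway, because a limit set by the medium should give similar rates per litre, whereas oxygen supply gives a lower plateau at 40 mL.

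Could sealing the flask create the limitation? The headspace holds nearly 2 mmol of oxygen, and three minutes of peak respiration removes about 0.04 mmol. A dip of around two percent would shift the corner by only a couple of minutes. Sampling is adequate too, since readings every twenty minutes give three or four points per doubling.

That leaves transfer to your everyday precultures, whose closures and shaker orbit might differ from the instrument's. Exponential growth makes the timing forgiving here. Even a 25 percent difference in transfer capacity moves the corner by just a third of a doubling, or about 25 minutes. Nor should the cells be restricted long before the corner, because E. coli is known to respire at nearly full speed until dissolved oxygen is very low.

Finally, the night could be too short, but an ordinary inoculum of around 0.05 to 0.1 optical density needs only five to seven doublings to reach the ceiling. That fits the slot, and you are reproducing your usual starting density in any case.

None of these objections seriously threatens a one-hour tolerance, and I am confident the design answers your question. Go ahead as written.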